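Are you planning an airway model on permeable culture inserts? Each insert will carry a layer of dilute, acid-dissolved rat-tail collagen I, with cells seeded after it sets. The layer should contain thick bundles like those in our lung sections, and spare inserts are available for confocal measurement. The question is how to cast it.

Start by crowding the collagen with 8 kDa polyethylene glycol (PEG), which can build tissue-sized bundles. Larger PEG makes smaller fibers, and omitting it leaves fine mesh.

1. Combine 2.25 mg/mL collagen at pH 7.5 equally with roughly 400 mg/mL PEG in PBS, targeting 100% fractional volume occupancy. Bracket this dose, since it assumes a 2.5 nm radius.
2. Hold at 37 °C for an hour to gel, then wash out PEG twice with PBS.
3. Image cell-free inserts to verify dimensions. Proceed if bundles are even and lung-sized, after checking stiffness and viability.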